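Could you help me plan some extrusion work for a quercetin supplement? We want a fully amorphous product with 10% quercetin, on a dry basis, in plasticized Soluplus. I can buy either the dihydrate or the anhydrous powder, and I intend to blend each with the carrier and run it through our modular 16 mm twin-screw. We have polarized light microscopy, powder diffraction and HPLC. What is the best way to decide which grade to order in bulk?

Include a run in which the dihydrate enters polymer that has already melted. Your two blends alone could make you discard a useful grade.

The precedent is slurry-made carbamazepine dihydrate at 10% in 70:30 Soluplus and vitamin E succinate on an 18 mm machine. Worked intensively into the melt, it becomes amorphous at 60 °C, while anhydrous drug retains some crystals even at 140 °C. Formulators' experience is that a shared feed removes this benefit. Whether quercetin gains anything is an open question, which you can settle as follows.

1. Measure the water in both powders and correct their feed rates to give 10% dry quercetin.
2. Melt polymer and plasticizer upstream through two kneading elements, starting at 140 °C.
3. Mount a second feeder downstream. Put a 90° kneading element immediately after its port, next to a large-pitch conveying element, and start at 200 rpm. Gentle mixing leaves crystals even with carbamazepine.
4. Lower the port, later zones and die toward 60 °C while watching torque, which rises about sevenfold in the carbamazepine system. If your carrier is too stiff and cannot be plasticized further, run hot, provided the quercetin tolerates it.
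5. At the same settings and throughput, run dihydrate through the downstream port, anhydrous powder through that port, and preblended dihydrate through the main hopper.
6. Inspect each strand under polarized light, which reveals crystals that diffraction overlooks. Check degradation by HPLC, especially as the preblend travels through the hot zones.
7. Measure residual water, dissolution and storage stability on any promising product.

If all three strands contain crystals, reduce the loading or intensify the mixing and compare again. If the anhydrous run or the preblend is free of crystals and degradation, take that simpler route. If only the separately fed dihydrate passes, you won't have learned why, but you should order the dihydrate and feed it that way.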